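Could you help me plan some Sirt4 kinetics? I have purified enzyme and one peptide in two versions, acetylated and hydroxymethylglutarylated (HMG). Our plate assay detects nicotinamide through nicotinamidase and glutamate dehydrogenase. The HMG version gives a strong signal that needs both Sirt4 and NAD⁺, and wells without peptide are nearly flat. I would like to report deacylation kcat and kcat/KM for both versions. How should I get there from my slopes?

Ordinarily you would subtract the blank and count one deacylation per nicotinamide, but that could inflate your HMG constants about 2.5-fold. Nicotinamide leaves before the acyl group does, and HMG peptide, although a good substrate, also stimulates Sirt4 to hydrolyze NAD⁺ without deacylation. Your flat wells cannot reveal this because they lack the peptide that triggers it. Here is what I would do.

1. Set up reactions for each peptide so that you can measure nicotinamide and peptide conversion under identical conditions over the same interval. Keep your no-peptide blanks.

2. Take aliquots at the start and end, and quench each with an equal volume of 0.5% trifluoroacetic acid.

3. Quantify acylated and deacylated peptide against standards by reverse-phase HPLC or LC-MS, allowing for the twofold dilution. This is the essential measurement, and simply seeing a product peak is not enough.

4. For each peptide, calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released.

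5. Confirm that substrate lost equals product gained and that the acetyl version gives f near 1. If it also comes out low, examine your calibration and peptide recovery first.

6. Repeat at several times and peptide concentrations. If f is stable, multiply the nicotinamide-based kcat and kcat/KM by it. If it drifts, fit directly measured product rates instead.

7. Compare the substrates only after correction, and check whether any published constants you cite were corrected too.

Until you can get instrument time, use f ≈ 0.4 for the HMG version and label the results provisional. A slope of 3 µM nicotinamide per minute would then mean roughly 1.2 µM product per minute. The evidence for that factor is thin, and it may change with sequence or conditions, so your own value should replace it. Do not extend it to other sirtuins, other acyl groups or whole proteins without testing.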